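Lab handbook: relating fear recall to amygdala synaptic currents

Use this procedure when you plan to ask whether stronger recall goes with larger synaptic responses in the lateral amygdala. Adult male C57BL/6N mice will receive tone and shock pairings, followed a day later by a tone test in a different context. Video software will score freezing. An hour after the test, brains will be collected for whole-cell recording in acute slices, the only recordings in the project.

1. Confirm what the mouse wears during behavior. Freezing can become unscorable when a mouse props a head-mounted transmitter against the floor or wall, since it then looks the same resting as freezing. Here all recording takes place in slices, so the behaving animal carries nothing and needs no equipment pilot.

2. Keep lighting, camera position and the lab's validated inactivity threshold constant, so that scores are comparable between mice.

3. Score the period before the first tone as well as each tone. This separates responses to the cue from freezing to the test context.

4. Calculate percent freezing as 100 times the seconds spent freezing divided by the seconds in the period, which puts periods of different lengths on one scale. Spot-check the video for ordinary tracking errors.

5. Label slices by animal and average the cells within each mouse, because cells from one brain are not independent observations.

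6. Pair each average with that same mouse's behavior. Run a single cohort and use the standard freezing scores.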